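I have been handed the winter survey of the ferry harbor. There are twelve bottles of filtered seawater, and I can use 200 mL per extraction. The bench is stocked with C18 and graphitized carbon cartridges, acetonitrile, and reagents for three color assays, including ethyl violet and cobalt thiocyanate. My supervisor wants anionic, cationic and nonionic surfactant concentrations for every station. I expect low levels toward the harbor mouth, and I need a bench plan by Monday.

My first thought is to tip both eluates together for a stronger signal. But what would meet in that vial? The C18 gives me mostly anionics and nonionics, and the carbon gives me mostly cationics and nonionics. Even a modest share of anionics hides cationics from their dye, and an excess can erase the reading. Cationics, meanwhile, make cobalt thiocyanate overstate nonionics. I would be throwing away the separation that protects my assays. Each station therefore gets two vials, and they stay apart.

I will run the water through C18, catch what comes out, and put that through carbon. Each cartridge gets 8 mL of acetonitrile. I will blow each eluate dry with nitrogen and take it up in about 4 mL of ultrapure water, noting the exact volume.

Could I skip the cationic test on the C18 extract? No, the split is too imperfect. I need six assays per station, drawing 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics from each vial. Both cartridge types need procedural blanks. I will use sodium sulfate with the ethyl violet, which helps me trust the anionic reading in a mixture.

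For each assay, C = D × (A − A_blank)/m, with A the absorbance, m my calibration slope and D any dilution the standards did not get. Then I total each class as (C₁V₁ + C₂V₂)/0.200 L, with the extract volumes in liters.

Those portions nearly empty a vial, so I need replicate extracts for cationic spikes. If a spike reads low, I cannot call a nondetect an absence. I will also flag nonionics in any vial with similar cationic levels.

Recovery is poorly characterized beyond a few model compounds, so I will take a mixed saltwater standard through everything and report what returns. My cationic totals will probably still be underestimates.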